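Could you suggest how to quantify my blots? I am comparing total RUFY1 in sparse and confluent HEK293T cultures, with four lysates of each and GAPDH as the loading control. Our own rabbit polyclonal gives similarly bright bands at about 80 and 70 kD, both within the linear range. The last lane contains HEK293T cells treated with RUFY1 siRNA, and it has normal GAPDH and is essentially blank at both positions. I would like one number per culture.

A doublet like this arises because cells make two RUFY1 isoforms, Rabip4′ at about 80 kD and Rabip4 at about 70 kD, and HEK293T cells express them about equally.

Adding bands goes wrong when an unrelated protein sits at an isoform's position. That happens with sc-398740 in HeLa, where the lower band persists after knockdown. Your siRNA lane loses both bands with your own antibody in your own cells, so go ahead and sum them.

Box each band and choose a clear background region nearby. On an image with bright bands, calculate each signal as area × (band mean − background mean). Add the two RUFY1 signals and divide by the GAPDH signal from the same lane. Then divide every result by the mean for the sparse cultures on that blot.

Put the siRNA lane through the same calculation, expecting a value near zero, and show it in your figure. You can report the comparison as total RUFY1, stating that both isoforms were included.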